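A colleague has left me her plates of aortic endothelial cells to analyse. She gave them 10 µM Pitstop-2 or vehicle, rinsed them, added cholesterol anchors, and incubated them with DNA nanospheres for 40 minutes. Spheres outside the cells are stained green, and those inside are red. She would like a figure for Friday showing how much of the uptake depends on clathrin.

Most people would report the percentage drop in red and expect extra green from stranded spheres. That assumes the pretreated cells bound spheres normally. They may well have bound fewer, despite the anchors, so I expect both colours to dim, and red alone could exaggerate clathrin's role.

My figure will put two treated-to-vehicle ratios side by side, each from background-corrected intensity per cell: S for green and I for red. If they are similarly low, reduced attachment could account for the loss. If I is far lower, entry itself probably suffered.

Dividing I by S won't give her an exact clathrin share, because uptake doesn't track binding proportionally. I'll ask for an anchor titration in vehicle cells and check whether her treated cells have less red at matching green. Naming clathrin should also wait for checks on cell health, anchor loading, binding at 4 °C, and uptake with different or absent anchors.

Support for my prediction is limited, so I'll measure green first and see whether it holds.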